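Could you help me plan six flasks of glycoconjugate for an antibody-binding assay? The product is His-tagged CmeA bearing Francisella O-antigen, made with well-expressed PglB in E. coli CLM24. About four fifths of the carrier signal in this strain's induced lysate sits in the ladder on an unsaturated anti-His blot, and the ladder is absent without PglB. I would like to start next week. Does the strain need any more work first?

Keep CLM24 and grow the six flasks under your current induction conditions. The figure that settles this is the share of carrier already glycosylated, and four fifths leaves little to gain from rebuilding the host.

Further engineering becomes worthwhile when that share is low even though the cells make the polysaccharide. This happens with PglL and Klebsiella O2 in W3110 ΔwaaL, where the residual O-antigen genes wbbH-wbbL suppress glycosylation and deleting them relieves it. CLM24 retains those genes too, but for your combination of PglB, Francisella O-antigen and CmeA, removing waaL is enough. Your own blot confirms it, and the control shows that the ladder depends on the transferase.

Start all the flasks from the same verified stock and maintain selection for the plasmids. Save a little induced lysate from each for your usual blot, then harvest and affinity-purify the CmeA. Measure protein and sugar in the pooled material so that you can load the binding assay consistently. Go ahead next week with the strain you have.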